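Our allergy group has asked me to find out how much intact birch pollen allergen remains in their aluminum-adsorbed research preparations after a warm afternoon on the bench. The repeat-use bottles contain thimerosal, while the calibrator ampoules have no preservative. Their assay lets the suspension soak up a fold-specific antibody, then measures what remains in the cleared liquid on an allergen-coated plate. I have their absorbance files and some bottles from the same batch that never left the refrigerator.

What else is in that cleared liquid? The aluminum is gone, but the thimerosal goes straight onto the plate. It may impair the coated protein or antibody, giving a lower ceiling and a different steepness. Against the ampoules, I could mistake that lost color for intact allergen.

The cold bottles are the right comparator, because they share every ingredient with the warmed ones. I'll repeat the assay with both side by side on one dilution scheme. The cold material gets an unconstrained four-parameter logistic fit. The warmed material inherits its top, bottom and slope, leaving only the midpoint concentration free. Percent intact is then 100 × cold midpoint/warmed midpoint, provided the warmed points follow that shape.

I don't know that this interference extends to birch reagents. Overlaying unwarmed curves with and without thimerosal, and titrating allergen-free placebo, should tell me. If the curves coincide, one calibrator will do. I'll also explain that my figure covers warming only, since any immediate harm from the preservative is present in both sets of bottles.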